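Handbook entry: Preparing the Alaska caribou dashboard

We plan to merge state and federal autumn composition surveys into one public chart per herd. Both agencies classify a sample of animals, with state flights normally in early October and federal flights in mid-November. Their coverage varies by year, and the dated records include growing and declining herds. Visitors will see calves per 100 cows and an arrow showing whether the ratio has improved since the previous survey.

1. Keep the date, agency and protocol with every ratio. Simple pooling could turn a switch of agency into an apparent recovery. During population growth in Newfoundland caribou, later autumn surveys average about 10 more calves per 100 cows per month, possibly because cows with calves rejoin visible groups later. Little or no effect appears in that population's later decline.

2. Estimate the slope from Alaskan records, since the Newfoundland figure might not transfer. Regress ratio on day of year with a herd term and a linear year trend. Fit growth and decline separately, and check both. Compare agency protocols too, as a difference in methods could resemble a date effect here.

3. Test every arrow. Multiply both 95% confidence limits of the daily slope by the difference in day of year between the two surveys. If either product could explain the change, it is unestablished. This step does most to prevent a false public claim, and it applies to nonsignificant slopes as well.

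4. Express ratios on a reference day within the sampled dates, such as October 25: adjusted ratio = observed ratio − daily slope × (survey day − reference day). Keep the observed value visible, as shifting it offers no assurance of greater accuracy.

5. Repeat the adjustment at both slope limits and carry that range, with sampling error, into each comparison. A lone point would overstate our precision.

6. Where history is too thin, start with trial values of 3 and about 20 added calves per 100 cows per 60 days. A 40-day gap gives 2 and about 13. Label these as scenarios so visitors do not mistake them for measurements.

7. Ask the agencies to agree on future dates, which removes the gap. For existing records, display an arrow only when the change exceeds what timing and sampling error could explain, and otherwise display "Change not established."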